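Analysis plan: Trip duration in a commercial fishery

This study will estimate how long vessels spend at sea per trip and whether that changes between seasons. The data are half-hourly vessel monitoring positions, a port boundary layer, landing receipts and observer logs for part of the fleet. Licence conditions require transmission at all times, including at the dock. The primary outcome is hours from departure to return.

A quick cut at port boundaries would report some pairs of trips as one and mistime others. Despite mandatory transmission, roughly one trip in eight can lack an in-port record at one end. Flagging those trips would leave their durations unknown.

We will therefore tabulate gaps, remove impossible positions and give each port a zone that excludes fishing and passing traffic. For each gap, we will compute spare time = gap − (d1 + d2)/v, using the distances to port before and after it and the transit speed. An inbound disappearance, an outbound reappearance and time enough to stop will define a port call. Thresholds do not transfer reliably, so each port's will be tuned on known trips.

Receipts will corroborate calls wherever the named port was reachable. Trips will extend to the dock by distance divided by speed or, for large zones, by mean gap-free travel time for that port and direction.

We will drop fragments of about four records or fewer, inspect unusually long trips and check against observer logs, allowing one hour.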